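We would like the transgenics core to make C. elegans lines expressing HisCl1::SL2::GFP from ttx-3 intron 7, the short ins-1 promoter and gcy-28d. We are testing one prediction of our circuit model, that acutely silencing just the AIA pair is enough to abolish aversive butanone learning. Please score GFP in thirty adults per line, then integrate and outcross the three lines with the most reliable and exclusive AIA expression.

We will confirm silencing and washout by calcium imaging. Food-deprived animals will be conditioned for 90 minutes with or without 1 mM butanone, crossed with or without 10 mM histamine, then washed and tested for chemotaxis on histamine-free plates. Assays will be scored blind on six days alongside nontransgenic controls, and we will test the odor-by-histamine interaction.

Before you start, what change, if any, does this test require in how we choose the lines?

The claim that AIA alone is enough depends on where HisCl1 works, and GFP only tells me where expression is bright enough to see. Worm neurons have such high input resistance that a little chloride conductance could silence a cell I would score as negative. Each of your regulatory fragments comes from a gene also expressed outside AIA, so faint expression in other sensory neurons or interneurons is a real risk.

Does that call for a different rule? Any driver carries that caveat, and accepting a line with visible extra cells would only make a learning defect harder to assign to AIA. Choosing the cleanest lines is still the best protection, and I will note any other labelled cells as I score.

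Exclusive expression would be a handicap if you were asking whether AIA contributes to learning at all, because other neurons might cover for it. Your prediction, however, is that silencing this pair alone abolishes learning. If the animals still learn, that prediction has failed, whether or not something compensates. Your calcium imaging will exclude the dull explanation that a clean line was too weak to silence AIA, while the histamine-free groups, nontransgenic controls and washout check cover effects of the transgene and the drug.

No change is required. We will score thirty adults per line, then integrate and outcross the three with the most reliable and exclusive AIA expression, whichever promoters they come from.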